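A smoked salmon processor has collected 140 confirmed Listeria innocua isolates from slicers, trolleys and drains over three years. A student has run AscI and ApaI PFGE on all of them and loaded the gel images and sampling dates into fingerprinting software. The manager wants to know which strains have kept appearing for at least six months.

Question 1. Most people would begin by clustering the isolates that have both fingerprints. Why might that mislead the manager?

Answer. ApaI can fail across an entire L. innocua clone that types well with AscI. The commonest slicer resident could vanish from the report, leaving an apparently diverse, short-lived population.

Question 2. How should the student handle an isolate with only AscI bands?

Answer. She should keep it in the AscI clustering and retry ApaI once on a new plug, alongside DNA known to cut with ApaI. The XbaI-digested size marker cannot test that enzyme. If the control cuts, the plug digests with AscI and ApaI fails again, the pulsotype becomes its AscI type plus "ApaI non-typeable". Its date counts towards the six months.

Question 3. How can she check her conclusions?

Answer. She should tabulate failures by AscI type and gel run. Those tracking a type suggest a strain property, while those tracking a run suggest a technical fault. She should also explain any resident found by AscI alone but absent from her final list, and sequence representatives of groups supported by one enzyme.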